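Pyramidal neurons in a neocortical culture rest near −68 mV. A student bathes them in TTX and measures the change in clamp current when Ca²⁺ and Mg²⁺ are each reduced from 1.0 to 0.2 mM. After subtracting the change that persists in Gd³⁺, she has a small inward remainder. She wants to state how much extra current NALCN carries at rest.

Her remainder can contain two Gd³⁺-sensitive responses:

D(V) = Δg(V − E) + I_out(V), with E ≈ 0 mV.

The outward term conceals NALCN at rest but seems to fade near −100 mV. She should therefore record D from −100 to −50 mV and verify that D/V becomes constant at the negative end. There, D(−100) ≈ −100Δg, so the resting gain is −68Δg ≈ 0.68 × D(−100).

That last step treats NALCN as ohmic. Expressed channels can lose conductance when hyperpolarized, so the true gain could substantially exceed this rough estimate.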